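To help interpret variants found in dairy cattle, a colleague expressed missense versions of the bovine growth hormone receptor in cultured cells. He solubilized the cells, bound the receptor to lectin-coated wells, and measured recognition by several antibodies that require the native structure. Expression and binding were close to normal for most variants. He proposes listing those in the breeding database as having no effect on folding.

That annotation is premature, because a variant can pass as captured, solubilized protein yet fail while membrane-associated. How often this happens is poorly known, but it can make a sensitive region appear tolerant. He should retest the variants, especially the apparently normal ones, by flow cytometry after fixation and permeabilization. Both assays need linear-range conditions and one rule: suspect global misfolding when an adequately expressed variant gives less than half of wild-type binding with all conformational antibodies. Reproducible disagreements should be entered as format-dependent and checked against surface delivery or signaling.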